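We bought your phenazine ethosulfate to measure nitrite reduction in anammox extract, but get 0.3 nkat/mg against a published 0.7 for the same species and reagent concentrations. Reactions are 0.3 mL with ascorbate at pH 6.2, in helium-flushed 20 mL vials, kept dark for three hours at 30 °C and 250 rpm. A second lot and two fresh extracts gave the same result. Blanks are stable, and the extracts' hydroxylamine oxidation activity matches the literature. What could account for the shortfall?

My best bet is the shaking at 250 rpm. Although it ought to help clear inhibitory NO, shaking can lower activity in this assay, for reasons that are unclear. NO should escape from 0.3 mL into your large headspace without mixing. Run static and shaken triplicates from one extract, each with extract-free blanks, to see how much of the gap this explains. Leave the vials standing from then on unless shaking proves better. Two lots agreeing makes faulty PES unlikely, and normal hydroxylamine oxidation argues against generally poor extracts.

Check the substrate budget next, since the three-hour endpoint may average in a period when the reaction has slowed. At 0.3 nkat/mg, 0.1 mg of protein consumes about 320 nmol of nitrite in three hours, equivalent to 1.1 mM in your reaction. Even with nitrite to spare, accumulating NO can inhibit haem enzymes, and activity may decay during incubation. Sacrifice duplicate static vials at 0, 15, 30, 60 and 180 minutes, at your usual protein loading and a quarter of it. If the early slope approaches 0.7, use that interval and keep nitrite consumption below about 20%.

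If the static rate is still low, but linear and proportional to protein, the likeliest explanation is the biomass or its preparation. A twofold difference between cultures is unremarkable, and normal hydroxylamine oxidation does not guarantee normal nitrite reduction. Compare whole lysate with your supernatant in case activity is being pelleted, and check that your protein assay and standard match those behind the published value.

Also confirm that you are measuring the same quantity. NO formation will read lower than nitrite consumption if some NO continues to N2O, so measure nitrite and both gases in one set of vials if you can.

Finally, stable blanks do not exclude oxygen, which oxidises reduced PES and turns NO back into nitrite. Just 0.1% in your headspace is about 800 nmol. An initial lag would point this way. Compare your usual flush with five vacuum and helium cycles, using degassed solutions and butyl stoppers stored anoxically. Make the ascorbate and PES fresh, and protect the PES from light during setup too.

If none of this changes the rate, report 0.3 nkat/mg as your culture's activity, and keep aliquots of one extract at −80 °C as a reference for later runs.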